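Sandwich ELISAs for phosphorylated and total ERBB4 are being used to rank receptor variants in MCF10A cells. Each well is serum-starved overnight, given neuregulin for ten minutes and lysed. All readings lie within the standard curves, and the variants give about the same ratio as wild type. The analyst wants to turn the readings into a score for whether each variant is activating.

Collect new lysates after eight days without EGF, keeping 10% serum, with and without continuous 50 ng/mL neuregulin-1β.

The reason follows from the signal. Phospho signal P is proportional to total receptor T times the fraction phosphorylated under that culture condition. Thus R = (P/T of variant) ÷ (P/T of wild type) cancels assay scale but still depends on the condition. R can equal one after a pulse yet exceed one under the deprivation used to test growth.

A reproducible R above one indicates activation. Evidence for this timing is limited, so check that the activating variant S303F separates.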